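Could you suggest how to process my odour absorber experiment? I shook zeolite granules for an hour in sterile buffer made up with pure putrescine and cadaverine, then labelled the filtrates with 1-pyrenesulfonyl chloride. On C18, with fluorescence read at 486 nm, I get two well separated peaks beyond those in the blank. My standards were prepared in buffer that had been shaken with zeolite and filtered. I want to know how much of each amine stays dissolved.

Integrate one peak per amine and calibrate as usual. This reagent complicates matters when histamine is present, because fully labelled histamine can give three fluorescent peaks, possibly through imidazole tautomerism. Those must be located with a histamine standard and summed, and one can crowd the back of cadaverine.

Your solutions contain only two linear diamines, each giving a single peak, so there is nothing to sum. Fit area against concentration for each standard series, then calculate each filtrate's concentration as (area − intercept)/slope, allowing for dilution. Divide by the starting concentration for the fraction remaining.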